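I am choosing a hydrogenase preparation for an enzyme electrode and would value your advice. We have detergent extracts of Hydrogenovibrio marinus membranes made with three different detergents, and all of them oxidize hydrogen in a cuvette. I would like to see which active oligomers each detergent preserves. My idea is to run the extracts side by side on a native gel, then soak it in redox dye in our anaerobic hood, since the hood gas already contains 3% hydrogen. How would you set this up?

Give the gel its own hydrogen supply. Hood gas delivers about a thirtieth of saturation, and oligomers may respond so unequally that a major one never shows, making a good detergent look poor. Inside the hood, seal the gel in a jar of oxygen-free buffer with 1 mM benzyl viologen. Purge with 100% H2 where it vents safely, and leave it under that gas until bands stop appearing. Judge your detergents from this gel. Such masking is untested for your enzyme, so stain a twin identically in hood gas purely as a check.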